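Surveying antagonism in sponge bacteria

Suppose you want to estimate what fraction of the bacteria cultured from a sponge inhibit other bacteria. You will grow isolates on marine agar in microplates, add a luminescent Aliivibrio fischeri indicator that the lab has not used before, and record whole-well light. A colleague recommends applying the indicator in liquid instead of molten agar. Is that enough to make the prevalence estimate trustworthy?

Agar overlays can leave a luminous rim around strong antagonists, dropping them from your count. Liquid markedly reduces miscalls with Staphylococcus aureus but barely changes their frequency with Escherichia coli Xen14, so it may or may not help your indicator.

1. Try both formats on known producers, including one with a hydrophobic antibiotic. Add a fast-growing nonproducer, indicator-only wells and indicator-free blanks, so that errors in either direction show.
2. Measure and photograph at 24 and 48 hours, because a light total cannot reveal a rim.
3. Adopt liquid if it takes producers to background and leaves the nonproducer much brighter, since your count depends on that separation.
4. Survey in triplicate, scoring only readings no higher than the blank mean plus four blank standard deviations. Co-culture alone can cause dimming.
5. Check positives for inhibition zones, because many can fail and shift the estimate substantially.

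Weak antagonists can escape detection even in liquid. Divide confirmed isolates by isolates tested, and report that as the sponge collection's minimum prevalence of antagonism toward this indicator.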